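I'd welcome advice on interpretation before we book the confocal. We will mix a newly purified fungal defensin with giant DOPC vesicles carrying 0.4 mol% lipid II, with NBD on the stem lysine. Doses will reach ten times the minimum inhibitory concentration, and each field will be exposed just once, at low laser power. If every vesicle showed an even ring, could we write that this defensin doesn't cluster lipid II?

Most people would ask about NBD bleaching, but your single gentle exposures make that an unlikely problem.

I'd ask instead where the chemical attachment sits relative to the binding surface. Coupling something to a molecule can put that surface out of reach. Proteins tethered to liposomes through random lysines can seem unable to bind a receptor that they recognise perfectly well, probably because they load poorly or face the wrong way.

Your attachment is on the peptide stem, which this defensin may use. If so, you could get even rings throughout and discard a real activity.

You could write only that this probe didn't cluster detectably. The lysine dye can give a complete false negative with a stem-binding ligand, probably by interference, though the evidence is limited to one defensin. Repeat with NBD on the far tip of the lipid tail, and compare binding to labelled and native lipid II. Since binding doesn't guarantee assembly, also examine dye-free bilayers by atomic force microscopy, with 1 mol% native lipid II and without it.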